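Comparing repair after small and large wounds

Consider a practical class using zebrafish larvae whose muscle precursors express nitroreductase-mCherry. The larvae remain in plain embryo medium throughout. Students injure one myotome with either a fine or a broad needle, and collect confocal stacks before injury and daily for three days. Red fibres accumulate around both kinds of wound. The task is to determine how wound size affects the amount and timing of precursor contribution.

The meaning of a red fibre depends on what has happened to the labelled cells. When this line is treated with metronidazole and then wounded, injured fibres can become red within hours and later fade, probably by taking up mCherry from killed precursors. Those fibres must be removed from lineage counts.

These larvae, however, received only embryo medium. Nitroreductase does not ablate cells without its prodrug, and wounding alone does not produce that transient labelling. Newly red fibres can therefore be scored in the ordinary way, as evidence of precursor fusion.

Apply one intensity threshold to stacks acquired with the same settings. Identify the fibres that were red before injury, then count the additional red fibres on each day, tracing them in depth to avoid duplicates. Score an uninjured myotome as well to estimate the contribution from growth. Plot the gain against time for each needle, treating each larva as one replicate. Compare the whole curves, because large wounds heal more slowly and a single early count may understate their eventual total.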